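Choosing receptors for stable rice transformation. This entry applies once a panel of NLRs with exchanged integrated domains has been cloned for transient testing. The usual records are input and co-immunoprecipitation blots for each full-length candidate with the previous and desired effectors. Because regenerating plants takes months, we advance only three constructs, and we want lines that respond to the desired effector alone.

1. Put a domainless receptor on the first blot beside parent and candidates, because their shared backbone may retain the previous effector. Few backbones have been checked for this.
2. Assay binding to each purified replacement domain, since whole-receptor bands cannot locate contacts.
3. Shortlist candidates giving helper-dependent cell death only when the desired effector is present, because activation defines specificity.
4. Keep those whose unwanted band also appears with the domainless receptor and comes without domain binding or death. Demanding a blank lane could discard your best construct.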